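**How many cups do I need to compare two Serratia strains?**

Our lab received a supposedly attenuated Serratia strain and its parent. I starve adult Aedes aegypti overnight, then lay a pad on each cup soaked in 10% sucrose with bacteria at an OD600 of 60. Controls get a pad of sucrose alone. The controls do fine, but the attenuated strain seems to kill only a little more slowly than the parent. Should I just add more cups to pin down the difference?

Add a separate feeder of sterile water, and keep your present setup alongside it as a comparison. At the moment, your exposed mosquitoes have nothing clean to drink, while your controls get clean water from their sucrose. More cups would only measure that mixture of infection and water restriction more precisely.

The penalty can be very uneven. Water might buy a few days on the parent and approaching two weeks on an attenuated strain, whose hosts may then live as long as controls. Those rough sizes have little replication behind them, may shift with humidity and feeding schedule, and are not established at low doses. Whether the cause is avoidance of the pad, gut damage or repeated reinfection is untested. Here is how to check your own system.

1. Split one cohort into six groups, covering parent, attenuated strain and control, each with and without water. Use replicate cups, and repeat with fresh cohorts. If you can manage only three groups, choose those with water.
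2. Set the water cotton well away from the sugar so nothing wicks across. Leave it available throughout and change it daily.
3. Renew all sugar pads on the same schedule. Do not offer clean sugar beside the bacteria, or the mosquitoes can skip the dose.
4. At 24 to 48 hours, plate about six guts per group from spare cups on selective agar. You want at least four positives in each exposed group and none in controls. Count again later in case the bacteria are cleared.
5. Work out median survival with water minus median survival without it for each treatment. Fit a survival model with a strain-by-water interaction, allowing for cup and cohort, and show the conditions separately.

If the attenuated strain still kills with water present, thirst alone is an unlikely explanation. If water helps and gut counts hold steady, suspect water stress. If counts drop too, the benefit may come from a smaller dose or clearance.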